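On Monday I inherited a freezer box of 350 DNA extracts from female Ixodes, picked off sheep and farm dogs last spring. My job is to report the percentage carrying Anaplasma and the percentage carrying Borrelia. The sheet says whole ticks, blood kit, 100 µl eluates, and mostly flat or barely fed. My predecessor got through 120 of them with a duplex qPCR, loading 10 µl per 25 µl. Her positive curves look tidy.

My instinct is to carry on, but these ticks were attached to animals. Even flat ones can yield inhibitory extracts after a blood kit. Would I have noticed? Probably not, because affected reactions tend to vanish altogether while the others look normal. A Borrelia curve would not even vouch for Anaplasma in the same well.

So I will plan on duplicate 2 µl wells. Other labs' experience is mixed, which means I need my own check. I will take 48 negatives across both hosts and every feeding stage, spike both targets into the master mix, and run 2, 5 and 10 µl beside a spike-only control. I will look at Cq, but the count of blank reactions per target decides it. I need zero, or I go lower. Zero in 48 still allows about 3/48, or 6%, at the upper 95% limit.

Will I lose light infections? At 100 copies per eluate, testing 4 µl detects at best 1 − exp(−4), or 98%, which I can accept. Her negatives get repeated at the validated volume before I calculate anything.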